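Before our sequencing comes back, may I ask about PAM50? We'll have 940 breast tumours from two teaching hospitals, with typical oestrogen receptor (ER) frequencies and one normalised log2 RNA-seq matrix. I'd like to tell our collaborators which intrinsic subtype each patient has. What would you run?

The usual first move is to subtract gene medians from a random 60/40 ER-positive/negative subset and pick each tumour's best Spearman-correlated centroid. Do that, but treat it as a draft. Redrawing even hundreds of tumours moves the reference and flips near-ties, about 5% of calls.

From all 940 original profiles, compute a mean profile for each draft subtype. Average these equally, excluding Normal-like if sparse, subtract the result from the original matrix, and reclassify. Run-to-run disagreement drops to around 1–2%. Share these revised calls, and retain the reference for samples processed identically.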